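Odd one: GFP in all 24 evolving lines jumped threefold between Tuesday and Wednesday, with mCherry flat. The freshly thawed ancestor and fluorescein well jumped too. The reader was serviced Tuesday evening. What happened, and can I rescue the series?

The service almost certainly changed the green channel's sensitivity, since fluorescein can't evolve. Your series should be recoverable. A reset gain or altered protocol is likeliest, followed by cleaned or replaced optics or a new lamp.

1. Compare Tuesday's and Wednesday's file headers for gain, wavelengths, bandwidths and read height, and ask the engineer what changed. If it was only a setting, restore it for future reads.

2. Subtract each day's blank, then divide GFP by that day's blank-subtracted fluorescein signal. This puts both periods on one scale. If the single well is noisy, use its averages before and after the service to get one correction factor.

3. Check that the corrected ancestor is level across the break. If it isn't, the optical change may affect GFP and fluorescein differently, so normalize to the ancestor instead.

4. Run a fluorescein dilution series covering your brightest samples to confirm that the response is still linear. Saturated readings can't be rescaled, so repeat those at lower gain, regrowing from frozen samples if needed.

Apply the correction before calculating any GFP to mCherry ratios, keep the raw values, and note the service date with the data.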